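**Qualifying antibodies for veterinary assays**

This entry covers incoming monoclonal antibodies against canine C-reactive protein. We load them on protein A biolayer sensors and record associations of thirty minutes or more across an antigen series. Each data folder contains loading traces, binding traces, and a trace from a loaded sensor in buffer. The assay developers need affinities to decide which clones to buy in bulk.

The signal reflects everything on the sensor, and the antibody often contributes several times more than the antigen. With a load five times the antigen response, losing a tenth of it cancels about half that response. Antigen binding hastens the release of some antibodies from protein A, which even a perfectly stable buffer reference cannot reveal.

1. **Challenge every clone before running kinetics.** Place equally loaded sensors in the highest antigen concentration, an unrelated protein, and buffer. Equal loads make the declines comparable. Clones with identical constant regions can behave differently, so skip none.
2. **Expose an unrelated antibody to the antigen.** This reveals effects that do not depend on recognition.
3. **Record far past the plateau, for up to two hours.** Binding can offset shedding for a while, so stopping early can make an affected clone appear equilibrated.
4. **Judge the unprocessed traces.** Flag a clone if it declines faster than the reference only with its antigen. Falling beneath the reference is strong evidence but is not required, because bound antigen adds height.
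5. **Measure flagged clones by covalent coupling to amine-reactive sensors.** This removes the route of loss. Short, dilute associations merely limit it and may end before equilibrium.
6. **Confirm long capture runs covalently before reporting them.** Require agreement in both shapes and constants, since shedding lowers plateaus and probably raises observed rates. Unaffected pairs can retain normal referencing.
7. **Reserve modeling for comparisons.** If it is unavoidable, fit the subtracted association to S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)], where α = 1 − exp(−(kon·C + koff)t). Here Rm is the loss-free amplitude, L the loading signal, kloss the complex's release rate, D the reference's decline, and C the antigen concentration. Hold koff at its covalent value. The result depends on starting guesses, so it should not be reported as the affinity.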